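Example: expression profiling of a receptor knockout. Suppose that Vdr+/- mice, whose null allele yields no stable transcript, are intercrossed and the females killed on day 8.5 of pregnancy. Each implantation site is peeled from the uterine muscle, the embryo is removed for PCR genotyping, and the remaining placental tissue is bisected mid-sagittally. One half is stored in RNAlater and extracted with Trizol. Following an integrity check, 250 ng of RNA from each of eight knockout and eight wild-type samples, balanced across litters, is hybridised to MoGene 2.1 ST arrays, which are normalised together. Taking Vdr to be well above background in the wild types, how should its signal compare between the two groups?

The deciding issue is whose tissue reaches the Trizol. Peeling a day 8.5 implantation site from the muscle leaves the thick decidual capsule around the conceptus. Once you remove the embryo, the remaining fetal tissue is little more than the ectoplacental cone, chorion, giant cells and membrane remnants. Mid-sagittal bisection preserves those proportions, and RNAlater and Trizol preserve and extract maternal and fetal RNA alike. Your PCR therefore genotypes only a small minority of each sample.

The rest comes from a Vdr+/- mother with one working allele, and decidua expresses Vdr. For the knockouts to approach background, fetal cells would have to supply nearly all the Vdr transcript, yet they probably provide roughly a tenth of the RNA or less. If they supplied 10–20% of the Vdr signal in wild types, losing it would give a log2 difference of only about 0.15–0.3, before any array compression. Balancing litters cannot remove this shared maternal signal.

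Expect Vdr to be well above background and similar in both groups, perhaps slightly lower in the knockouts. That would not indicate failed genotyping or a leaky allele. To see the knockout, microdissect the ectoplacental cone and chorion away from the decidua, or sample the later labyrinth, and check maternal carryover with a decidual marker such as Prl8a2.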